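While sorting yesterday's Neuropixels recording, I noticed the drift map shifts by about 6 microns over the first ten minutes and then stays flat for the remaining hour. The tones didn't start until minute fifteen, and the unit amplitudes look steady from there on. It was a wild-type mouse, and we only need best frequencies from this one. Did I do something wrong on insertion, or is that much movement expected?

That much movement is expected, and nothing here suggests a bad insertion. The probe drags the tissue slightly on its way in, and the brain then relaxes around it over the next several minutes. Six microns is small, well under the 15 to 20 µm spacing between rows of recording sites.

The drift also ended five minutes before your first tone, and the steady amplitudes indicate that the units stayed put throughout the part you need. Keep the sort, apply your usual quality criteria and go ahead with the best frequencies. For the next mouse, use the same insertion and the same fifteen-minute wait.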